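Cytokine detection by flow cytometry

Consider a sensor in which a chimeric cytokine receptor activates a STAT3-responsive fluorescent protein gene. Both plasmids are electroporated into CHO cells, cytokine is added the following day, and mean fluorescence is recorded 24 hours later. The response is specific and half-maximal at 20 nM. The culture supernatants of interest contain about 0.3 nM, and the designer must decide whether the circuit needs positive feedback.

The customary approach is to optimize the DNA ratio and treat the best EC50 as the design's limit. Its flaw is that every ratio leaves plasmid copy number varying widely among cells. This probably distorts receptor abundance and background, and a transient EC50 can be over two orders of magnitude above the stable value. Electroporation also delivers DNA unevenly.

The feedback decision should therefore wait for cells with an integrated receptor. Deliver its constitutive cassette in a selectable transposon, together with transposase, and apply antibiotic for roughly ten days, verifying that untransfected controls die. The reporter is preferably integrated too, but may be transfected afterward. Cloning can wait, because most of any gain may already appear in the pool.

Stimulate pooled, transient and receptor-free cells identically across a range covering both plateaus. Fit Y = Bottom + (Top − Bottom)/(1 + (EC50/c)^h), with concentration c and slope h. The shift is poorly characterized across receptor types, so no correction factor replaces this measurement. Reserve feedback for stable cells that cannot resolve concentrations near 0.3 nM from vehicle.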